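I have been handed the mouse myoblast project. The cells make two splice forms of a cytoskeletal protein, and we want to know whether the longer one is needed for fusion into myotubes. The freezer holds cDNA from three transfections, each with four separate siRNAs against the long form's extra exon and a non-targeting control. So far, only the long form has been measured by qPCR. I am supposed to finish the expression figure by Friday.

I can't draw the short form at 100% just because it lacks that exon. Untargeted isoforms often move reproducibly, up with one siRNA and down with another, though usually less than the target. I should expect a skewed ratio.

I'll therefore assay both forms for all four siRNAs, calculate each relative to control as 2^(−ΔΔCt), and plot long (T), short (S) and T/S. A shift counts if it recurs and exceeds control variation. Blaming the long form becomes more convincing if fusion suffers whichever way the short form goes.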